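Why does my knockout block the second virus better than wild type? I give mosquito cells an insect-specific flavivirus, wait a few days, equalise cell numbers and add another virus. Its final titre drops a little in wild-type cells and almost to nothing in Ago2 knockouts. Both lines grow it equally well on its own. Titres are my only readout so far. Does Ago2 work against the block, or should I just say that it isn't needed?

Data like these often arise because the first virus, freed from RNA interference, is killing the knockout. Injury may start around days three to four and be severe by day seven, after you have equalised numbers. Sick cells make little virus, and your single-virus controls cannot reveal this because they lack the pre-infection.

Neither conclusion is supported. Even "not needed" goes too far, since injury could be covering for a mechanism the knockout has lost.

Run each line with the first virus alone, plus mocks, until your harvest day. Examine the cells and perform MTT. Put viability, 100 × infected signal / same-line mock signal, next to exclusion, log10(challenge-only titre / pre-infected titre). Mark titres near the detection limit.

If health is comparable, you can interpret the genotype comparison. If the knockout is sicker, report probable cytopathic effects, leave Ago2's role unresolved and base further work on RNAi-competent cells. Until then, call damage the leading untested explanation. The supporting evidence is narrow and correlational, which is another reason to measure it yourself.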